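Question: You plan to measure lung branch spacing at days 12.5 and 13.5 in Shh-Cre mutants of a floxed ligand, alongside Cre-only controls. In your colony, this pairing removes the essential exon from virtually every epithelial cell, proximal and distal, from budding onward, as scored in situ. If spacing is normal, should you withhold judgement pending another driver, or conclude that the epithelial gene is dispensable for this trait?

Model answer: The conclusion rests on removing something from a whole population, which misleads when untouched members maintain its function. That probably explains why early Shh-Cre can miss Wnt5a branching defects that later Sox9-Cre uncovers. Laboratories disagree on this, so each pairing needs checking, and an unverified negative describes only its genotype.

However, concealment needs a reserve of undeleted cells while branches form. Here loss is established for the actual allele, in individual cells, throughout the relevant period. That satisfies the check, and another driver could remove almost nothing more. I would take the second course, score the embryos as planned and, given normal results, call the epithelial gene dispensable for branch spacing at these two stages.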